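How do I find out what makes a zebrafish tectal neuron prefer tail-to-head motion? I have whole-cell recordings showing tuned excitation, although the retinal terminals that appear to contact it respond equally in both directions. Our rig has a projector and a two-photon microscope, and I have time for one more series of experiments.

Most people would first look for tilt in the neuron's bar-noise space-time map. That detects timing differences, but pooling hides each input's size, orientation and surround, which can produce nearly as much selectivity with identical kinetics.

Spend your series imaging individual terminals during bar noise at several orientations. Measure each one's time course, width, long axis and surround, and regress these against position along the preferred axis. Support so far comes from simulations, so test whether your summed inputs predict held-out motion responses, and whether equalizing each property weakens the preference.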